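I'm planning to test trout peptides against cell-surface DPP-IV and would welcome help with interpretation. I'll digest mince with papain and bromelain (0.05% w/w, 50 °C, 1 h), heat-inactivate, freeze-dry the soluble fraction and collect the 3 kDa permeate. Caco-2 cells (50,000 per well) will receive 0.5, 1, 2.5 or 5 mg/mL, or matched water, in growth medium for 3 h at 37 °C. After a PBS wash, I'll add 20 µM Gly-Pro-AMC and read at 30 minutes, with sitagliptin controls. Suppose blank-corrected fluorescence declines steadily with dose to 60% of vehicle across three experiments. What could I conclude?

The reader responds to free AMC, so I am looking at how much Gly-Pro-AMC each well cleaves and how efficiently the product is detected. Caco-2 cells carry abundant surface DPP-IV, and strong suppression by sitagliptin would confirm that it supplies the signal. A fish digest could absorb the excitation light or quench AMC, but the digest is removed and the cells are washed first. At roughly 1% carryover, only 0.05 mg/mL remains, which is very unlikely to hide 40% of the fluorescence.

Could I get the same curve simply by losing cells? Active papain or bromelain could detach them or trim surface proteins, but both are heat-inactivated and, at over 20 kDa, should be retained by the filter. The top dose of permeate adds roughly a few tens of milliosmoles per litre at most, including tissue salts, to buffered growth medium. I would not expect three hours of that to remove two-fifths of these robust cells. A cell stain on the same wells after reading would readily confirm it.

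The wash also makes me consider what kind of effect remains. Rapidly reversible inhibitors will largely leave with it, so the assay could understate the inhibition present during exposure. A persistent decrease could reflect retained peptide, slow dissociation or less enzyme at the surface. That limits claims about mechanism and potency, but washout cannot itself create a dose-dependent decline against equally washed controls.

I would conclude that the trout fraction below 3 kDa lowers cell-surface DPP-IV activity in Caco-2 cells dose-dependently, by about 40% after pretreatment at 5 mg/mL, provided sitagliptin behaves as expected and the monolayers remain intact. This is consistent with inhibitory peptides, although it does not identify the active components or establish direct competitive inhibition. I would not quote an IC50, since 50% inhibition was not reached.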